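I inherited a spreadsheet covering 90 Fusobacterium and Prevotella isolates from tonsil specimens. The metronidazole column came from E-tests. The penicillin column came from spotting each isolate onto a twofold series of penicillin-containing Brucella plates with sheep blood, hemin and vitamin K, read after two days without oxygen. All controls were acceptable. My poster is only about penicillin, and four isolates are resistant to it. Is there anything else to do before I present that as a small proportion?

You only need to add an interval and describe the testing. Four divided by 90 is 4.4%, and the 95% Wilson interval runs from about 2% to 11%. Give the breakpoint and the counts for each genus so that readers can see what the collection contains.

With these organisms, it is always worth asking where the penicillin values came from. Gradient strips can give minimum inhibitory concentrations that are too low in fastidious anaerobes, letting resistant isolates pass as susceptible. Had your four been found with strips, I would regard the percentage as a probable underestimate and suggest putting the other 86, or a random sample of them, through agar dilution.

In your spreadsheet, though, strips supplied only the metronidazole column, which plays no part in the poster. The plate series you describe for penicillin is agar dilution, and it covered the susceptible isolates as well as the resistant ones. Strip error therefore cannot have entered your figure. Go ahead and say that a small proportion of this collection was penicillin resistant by agar dilution.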